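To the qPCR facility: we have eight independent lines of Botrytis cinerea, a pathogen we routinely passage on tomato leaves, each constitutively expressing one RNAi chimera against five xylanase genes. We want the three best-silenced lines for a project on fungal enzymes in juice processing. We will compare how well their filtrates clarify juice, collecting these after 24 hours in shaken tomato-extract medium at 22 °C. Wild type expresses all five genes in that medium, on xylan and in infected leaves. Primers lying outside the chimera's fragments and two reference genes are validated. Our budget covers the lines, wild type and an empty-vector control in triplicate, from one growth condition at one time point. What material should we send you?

The eight lines are being ranked so that three can supply filtrates for juice clarification. Those filtrates will come from shaken tomato-extract cultures after 24 hours at 22 °C, so the silencing that matters is the silencing in those cultures. With both controls in triplicate, the budget amounts to thirty samples.

Infected leaves are familiar material because the fungus is passaged on them, but they would add plant RNA and variable fungal biomass. Differences in lesion development could also masquerade as differences in silencing. Nothing in this project depends on performance in the plant.

Xylan might induce the genes more strongly, which would matter if they were barely detectable otherwise. However, wild type expresses all five in tomato extract, so there is transcript to knock down. The chimera is constitutive and needs no special induction. A ranking on xylan might also transfer imperfectly to the production medium.

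The assay itself raises little concern. Primers outside the chimera's fragments will not count the silencing transcript as target, the two reference genes are validated, and the empty vector helps account for transformation effects. A single time point does miss earlier expression, while enzyme accumulates throughout the culture. Even so, constitutive silencing should act throughout, and sampling at harvest is a reasonable basis for choosing lines whose filtrates will then be tested directly.

Please send mycelium harvested after 24 hours in shaken tomato-extract medium at 22 °C, from three independent flasks of each line, wild type and the empty-vector control. We will rank the lines by knockdown across all five genes. Start every flask with the same conidial density so that growth stages are comparable, and freeze the filtered mycelium immediately in liquid nitrogen for delivery on dry ice. I am confident that this is the right material, although lines with very similar knockdown may not separate cleanly in triplicate.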